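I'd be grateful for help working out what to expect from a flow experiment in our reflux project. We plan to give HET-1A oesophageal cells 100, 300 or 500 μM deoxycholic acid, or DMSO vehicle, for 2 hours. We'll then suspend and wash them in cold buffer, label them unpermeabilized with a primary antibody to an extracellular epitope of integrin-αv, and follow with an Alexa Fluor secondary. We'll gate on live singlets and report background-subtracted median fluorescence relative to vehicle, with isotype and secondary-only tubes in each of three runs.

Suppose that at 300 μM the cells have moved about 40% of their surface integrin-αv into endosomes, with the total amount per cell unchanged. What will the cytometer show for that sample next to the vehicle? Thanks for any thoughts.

Surface immunostaining for flow cytometry grew up around blood cells. It relies on single cells with intact membranes, preserved epitopes and receptors that stay put during labelling. HET-1A cells are adherent, so the main difference is that they must be detached. Prolonged warm trypsinization could clip integrin or allow recycling, but cold EDTA or gentle scraping avoids most of this, and proportional losses shared with vehicle cancel. Erasing the difference would require most of the internalized pool to return, which is unlikely in cold buffer.

Deoxycholic acid could also, in principle, admit antibody to the internal pool. However, 300 μM is well below its millimolar micellar range, and cells leaky enough to admit antibody would take up the much smaller viability dye and be gated out. Because labelling follows treatment, integrin already in endosomes remains unstained, and the unchanged total does not affect the signal.

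With saturating antibody, the 300 μM histogram should therefore shift left, giving a background-subtracted median of about 60% of vehicle. This will look like a modest, probably overlapping shift on a logarithmic axis, with most cells still αv-positive. Isotype and secondary-only signals should remain low and similar between samples.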